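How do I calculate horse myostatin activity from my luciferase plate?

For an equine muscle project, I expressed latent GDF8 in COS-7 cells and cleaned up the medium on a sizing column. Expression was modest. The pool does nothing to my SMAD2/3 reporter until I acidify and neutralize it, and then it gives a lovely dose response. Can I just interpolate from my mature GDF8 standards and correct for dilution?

Best answer: That could overestimate your myostatin, because a latent host contaminant would behave just as you describe. Repeat below saturation with and without 100 nM GASP1, a selective GDF8/GDF11 blocker, checking that it silences your standard. Convert readings to concentrations, then report (unblocked − blocked) × dilution factor as GDF8 equivalents. The leftover activity should resemble identically purified, acid-treated empty-vector medium. Also confirm GASP1-sensitive activation without acid, on reporter cells expressing the protease TLL2. This background is not well characterized, so measure it in each preparation and purify further if it dominates.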